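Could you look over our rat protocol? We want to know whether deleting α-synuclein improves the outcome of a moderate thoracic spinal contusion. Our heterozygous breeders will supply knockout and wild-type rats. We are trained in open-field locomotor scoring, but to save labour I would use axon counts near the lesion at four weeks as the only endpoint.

Keep the locomotor scoring. In B6;129 α-synuclein knockout mice, a 75 kdyn T9 contusion leaves more axons just above the lesion centre but worse stepping than in controls. Whether rats share this is unsettled. If they do, your counts would suggest success while concealing a walking deficit. The dopamine agonist SKF-81297 briefly improves stepping in those mice 15 minutes after 1 mg/kg intraperitoneally, but your first need is to learn whether your rats lag at all. Score knockouts and wild-type littermates blind and drug-free from the first week, and report walking beside the counts.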